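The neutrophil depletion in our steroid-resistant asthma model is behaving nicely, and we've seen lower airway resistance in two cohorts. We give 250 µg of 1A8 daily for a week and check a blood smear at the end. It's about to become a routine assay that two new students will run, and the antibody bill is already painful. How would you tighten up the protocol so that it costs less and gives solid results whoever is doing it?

I would aim for 100 µg intraperitoneally every other day, starting one day before challenge. Four doses use 400 µg per mouse instead of 1,750 µg, saving about 77%. First compare 50 and 100 µg on that schedule with your current regimen and isotype, using three or four challenged mice each. Then confirm that the cheapest effective dose reproduces your airway resistance result.

Replace the final smear with flow cytometry and counting beads, since smears depend on the scorer and blood can look clear while lung neutrophils persist. Check blood 24 hours after the first dose and just before a later one, then lavage and lung at harvest. Injected 1A8 masks Ly6G, so gate CD11b-positive, Ly6C-intermediate, Siglec-F-negative cells, validated against cytospins or intracellular Ly6G.

Count lung eosinophils in the pilot too (CD11b-positive, Siglec-F-positive, CD11c-low), as in some allergic models they express Ly6G and are lost with 1A8. If they are scarce or unchanged, carry on. If they fall, test once whether depleting them with anti-CCR3, against its own isotype, also lowers resistance before crediting neutrophils.

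If neutrophils rebound late, try 50 µg daily. Adding the anti-rat kappa antibody MAR 18.5 can improve stubborn depletion, particularly in C57BL/6 mice, but adds cost.

Give the students a one-page protocol with fixed dosing times, methacholine steps, a gating template and a preset pass mark, such as 90% fewer lavage neutrophils than dose-matched rat IgG2a controls. Randomise within cages, code the syringes, and have each student handle every group after one supervised cohort. Finally, buy one low-endotoxin lot in bulk, which is usually much cheaper per milligram.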